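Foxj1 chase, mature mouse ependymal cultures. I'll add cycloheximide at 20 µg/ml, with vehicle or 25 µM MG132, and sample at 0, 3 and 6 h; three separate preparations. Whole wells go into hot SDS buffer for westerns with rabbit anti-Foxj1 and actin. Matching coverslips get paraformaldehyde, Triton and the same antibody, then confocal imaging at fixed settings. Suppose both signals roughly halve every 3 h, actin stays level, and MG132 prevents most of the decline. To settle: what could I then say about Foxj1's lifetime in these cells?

I first ask whether losing signal really means losing protein. Both readouts use the same antibody, so a modification that hid its epitope could fool both. But whole wells in hot SDS capture cytoplasmic, nuclear and most insoluble protein, and denaturation removes masking by folding or binding partners. I would need a covalent change that hid three-quarters of Foxj1 within six hours and was itself largely prevented by MG132. That is possible but contrived beside ordinary proteasomal degradation. Ubiquitinated Foxj1 might leave the main band, but proteasome inhibition should make those forms accumulate, so that would not readily explain the rescue either.

Next I wonder about the drugs. Cycloheximide at 20 µg/ml should stop nearly all translation, and it could alter turnover by depleting a short-lived partner. Yet the loss is about the same fraction in both intervals, with none of the acceleration I would expect from progressive damage or depletion of a stabiliser. Level actin from whole wells argues against cell loss, and the imaging shows the decline in cells that are still attached. MG132 can inhibit some other proteases at 25 µM, but the proteasome is much the likeliest route for a nuclear transcription factor.

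I would say that Foxj1 is short-lived in these mature ependymal cultures, with a half-life of roughly three hours under cycloheximide, and that its removal is largely proteasome-dependent. About a quarter remains at six hours, corresponding to a mean lifetime a little over four hours, so the cells must keep making it to maintain its level.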